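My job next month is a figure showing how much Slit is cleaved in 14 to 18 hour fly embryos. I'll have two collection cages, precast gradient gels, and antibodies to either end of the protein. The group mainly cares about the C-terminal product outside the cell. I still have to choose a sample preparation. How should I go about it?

Whatever I choose will stand between the tissue and a ratio. If two forms of a molecule dissolve unequally, their ratio partly reports the extraction. Should intact Slit come out easily while its C-terminal piece stays put, my figure would understate cleavage, perhaps all the way to zero.

So I can't turn a missing band into a number. Nor can I just copy a buffer, since other labs' results are mixed and unexplained. The fragment can be clear near 80 kDa in 0.5% NP-40, or rare in 1% Triton yet visible near 40 kDa after collagenase. Those buffers haven't been compared directly.

I'll start with NP-40, record the clearing spin, and check both sizes plus the 150 kDa N-terminal fragment. The pellet gets hot SDS. If neither size shows in the lysate, I'll gently dissociate about 75 embryos, keep the medium to blot, and give the washed cells 20 minutes at room temperature with or without roughly 1 mg/mL type VII collagenase. A new band would suggest matrix retention, provided the enzyme doesn't make it from soluble full-length Slit. Unless both forms are recovered and detected comparably, the figure stays qualitative.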